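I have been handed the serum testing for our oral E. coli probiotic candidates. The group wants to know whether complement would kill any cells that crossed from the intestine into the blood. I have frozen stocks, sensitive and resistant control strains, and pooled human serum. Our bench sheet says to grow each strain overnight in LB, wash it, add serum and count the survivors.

A quick run from that sheet could pass a strain that actually multiplies in serum. Sensitivity depends on how the cells were grown, and a strain killed after LB can thrive after glucose minimal medium. The shift differs among strains, so I cannot correct for it afterward.

I will therefore grow everything, controls included, in both LB and M9 with 0.4% glucose, washing the starters and matching growth phase. Washed cells at about 10⁶ CFU/mL will go straight into nine volumes of normal or heat-inactivated serum. I will plate at zero, one and three hours, calculate F = CFU(t)/CFU(0), and repeat on separate days. An F above one means replication, and I will judge each strain on its highest survival.

Which culture should I believe if they disagree? Cells taken directly from mouse feces have resembled minimal-medium cells, but that evidence is thin. I will ask for fresh feces from germ-free mice colonized with the candidate and test the washed bacteria without culturing them, since regrowth could erase their gut-adapted state.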